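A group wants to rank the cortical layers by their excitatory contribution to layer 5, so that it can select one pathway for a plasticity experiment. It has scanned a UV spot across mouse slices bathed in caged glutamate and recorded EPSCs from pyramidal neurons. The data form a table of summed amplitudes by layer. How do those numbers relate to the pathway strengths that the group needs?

Each total arises when glutamate makes presynaptic cells spike and their synapses deliver current. Let T be a layer's input without local inhibition, and f the fraction surviving that inhibition. The measurement is approximately M = fT.

The flash also excites parvalbumin (PV) interneurons, which fire earlier and apparently cancel neighboring spikes, making f less than one. For two layers, M₁/M₂ = (f₁/f₂)(T₁/T₂). Since f varies by layer, the ranking can be wrong. Postsynaptic clamping leaves f unchanged, and GABA-A blockade introduces epileptiform activity.

We must therefore raise f briefly. Express eNpHR3.0 in PV cells throughout the grid, and apply 593 nm light sufficient to stop their spikes from 7 ms before until 60 ms after each flash. In each neuron, with and without light, compute:

Input = summed EPSC amplitudes with 3–25 ms onsets − spontaneous rate × mean amplitude × 22 ms.

Rank pathways by the silenced value, S. Residual inhibition and severed axons make S a lower bound. This account rests on sparse evidence, so measure S/M for each layer in your own slices.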